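An assay of urokinase precursor is meant to measure what this clot-dissolving protein can do before being cut into its active form. Yet refrigerated stocks gain activity, probably by cutting themselves, and the precursor gets the credit.

Antibody tests on respiratory syncytial virus aim to detect a surface protein's original shape. A few days in the refrigerator let most of it refold, so that shape seems scarce. Both measurements describe what a sample became while waiting.

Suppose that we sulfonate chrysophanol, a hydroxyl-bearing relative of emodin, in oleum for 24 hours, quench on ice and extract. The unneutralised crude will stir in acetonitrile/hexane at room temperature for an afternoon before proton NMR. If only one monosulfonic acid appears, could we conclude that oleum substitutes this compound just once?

Here too, reactive material waits before measurement, allowing later forms to replace earlier ones.

| Case | Wait | Underestimated | Overestimated |
|---|---|---|---|
| Urokinase | Refrigeration | Uncut form | Activity |
| Virus | Refrigeration | Original shape | Refolded shape |
| Chrysophanol (suspected) | Acidic stirring | Polysulfonic acids | Monosulfonic acid |

Oleum could therefore look more selective than it is. Under these stirring conditions, di- and trisulfonated emodin lose all their extra groups within about three hours, presumably by hydrolysis, leaving one monosulfonic acid. Unlike the protein changes, this is useful.

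Chrysophanol needs its own check. Take spectra immediately after workup and after one and three hours, with an internal standard, sampling both layers and any solid. Watch for regenerated chrysophanol. If the mixture converges, keep the stir as a deliberate step and purify once the polysulfonated signals vanish.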